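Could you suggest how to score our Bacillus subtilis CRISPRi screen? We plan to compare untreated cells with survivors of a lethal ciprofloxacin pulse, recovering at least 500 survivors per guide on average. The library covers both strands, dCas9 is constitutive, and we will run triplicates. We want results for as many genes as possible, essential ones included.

Random loss during killing is the usual concern, but your coverage is ample. I would think harder about the part of your library that is nominally inactive. Such components often work a little, which is enough if the response is sensitive. A vitamin B12 uptake plasmid can improve enzyme production in E. coli lacking the polymerase for its promoter, possibly through stray transcription from many copies.

Your template-strand guides likewise repress slightly, and cells feel even small ribosome shortages. In Staphylococcus aureus this protects against bactericidal drugs. I suspect it will in Bacillus, so ignoring those guides could cost you hits.

Score them separately, as partial loss-of-function alleles, for essential genes whose coding-strand guides vanish before treatment. Compare log2(stressed/untreated) with a non-targeting null, and plot by functional class to see whether ribosomal genes rise together. Confirm any protection with mild inducible knockdowns and absolute colony counts.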